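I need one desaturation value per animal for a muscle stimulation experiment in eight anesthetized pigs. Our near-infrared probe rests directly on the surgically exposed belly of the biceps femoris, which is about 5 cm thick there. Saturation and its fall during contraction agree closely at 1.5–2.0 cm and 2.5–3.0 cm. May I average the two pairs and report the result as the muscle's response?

Most people would check that the pairs agree and then average them, and here that is right. Agreement misleads when light enters through skin and subcutaneous fat, because pigment cancels in the slope while fat can blunt both pairs similarly. That calls for relating falls to fat thickness and comparing total hemoglobin between pairs. Your probe sits on thick, exposed muscle, so no such layer intervenes. Subtract end-contraction saturation from baseline for each pair, average the two falls within each pig, and report the group mean with its confidence interval.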